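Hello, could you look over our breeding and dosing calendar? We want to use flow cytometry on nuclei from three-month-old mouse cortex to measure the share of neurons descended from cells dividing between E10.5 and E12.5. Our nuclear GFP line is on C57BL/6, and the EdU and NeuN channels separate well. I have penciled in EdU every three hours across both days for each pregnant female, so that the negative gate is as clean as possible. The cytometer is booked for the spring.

Rebuild the calendar around getting live adults. Whatever instrument reads the label, such frequent injections risk losing whole litters to stillbirth or abandonment.

1. Cross your GFP males to ICR females, and assign each 24-hour window to different dams.
2. For E11.5–E12.5, inject 15 mg/kg intraperitoneally four times, six hours apart. Even four-hour spacing can cost nearly all the pups at this stage.
3. For E10.5–E11.5, six such injections four hours apart are workable, but expect to lose somewhat under half.
4. Follow pilot litters through nursing before confirming your booking. The evidence covers one maternal strain and dose, and survival with four injections is unquantified. If losses are heavy, use fewer injections spaced further apart, since merely lowering each dose is untested.
5. Confirm in newborn sections that labeling clearly exceeds a single-injection control.
6. In adults, divide EdU/NeuN double-positive nuclei by all NeuN-positive nuclei, dissecting consistent regions. Set the negative gate with uninjected animals.

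Report the windows separately, because inherited label lets them overlap. An unlabeled nucleus may also come from a missed S phase.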